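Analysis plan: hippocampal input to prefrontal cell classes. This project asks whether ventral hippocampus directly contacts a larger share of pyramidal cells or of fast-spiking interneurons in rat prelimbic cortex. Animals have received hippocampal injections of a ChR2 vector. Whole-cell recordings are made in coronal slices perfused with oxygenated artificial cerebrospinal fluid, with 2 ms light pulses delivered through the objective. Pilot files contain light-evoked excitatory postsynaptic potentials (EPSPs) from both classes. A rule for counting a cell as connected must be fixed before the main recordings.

Rationale. We will use the standard criterion of recovery in 4-aminopyridine (4-AP) after block by tetrodotoxin (TTX). That criterion would need rethinking for recordings through a craniotomy, where intense light can sustain direct release in TTX alone and a much higher surface dose is used to reach deep neurons. Our tissue is sliced and perfused. Micromolar TTX reaches it throughout, and release normally needs 4-AP to resume. Omitting 4-AP would risk scoring connected cells as unconnected.

Acquisition. We will identify each cell's class from its firing before applying drugs. We will then collect 20 sweeps in each of three conditions: control solution, 1 µM TTX, and 1 µM TTX with 100 µM 4-AP. Light settings will stay constant, and each solution will equilibrate before sampling. Each slice will contribute one cell.

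Exclusions. We will discard cells that still spike to injected current in TTX or whose access resistance changes by more than 20%. Animals with misplaced injections or opsin-expressing somata in prelimbic cortex will be excluded.

Classification. A cell will count as connected if its averaged response in both drugs exceeds three standard deviations of the prestimulus baseline within 30 ms of light onset. All other cells will count as having no detectable direct input. Pre-drug latency will be reported descriptively.

Validation. In a subset of each class, we will add 10 µM NBQX and 50 µM AP5. A response that resists these antagonists will prompt a check for photocurrent in the recorded cell.

Comparison. We will model connection status by logistic regression, with cell class as a fixed effect and animal as a random effect, and report proportions with confidence intervals. Both classes will be sampled in each animal to limit bias from variable expression. Because weak inputs may fail to recover, these proportions may underestimate anatomical connectivity.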